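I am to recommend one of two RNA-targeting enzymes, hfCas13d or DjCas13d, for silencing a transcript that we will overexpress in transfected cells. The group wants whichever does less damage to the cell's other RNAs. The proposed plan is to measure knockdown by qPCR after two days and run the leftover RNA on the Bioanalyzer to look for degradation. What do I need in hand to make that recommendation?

Ribosomal RNA can stay intact while hundreds of genes are dysregulated, and that is just what DjCas13d does against an abundant target. My traces would probably tie it with hfCas13d, which disturbs far fewer genes. They could even make hfCas13d look worse, though that reversal is known for a single guide.

So I need a bystander I can measure, and untargeted mCherry will do. I'll use equal amounts of enzyme plasmid and give each enzyme a targeting guide and, in separate wells, a non-targeting guide, with mCherry throughout. At 48 hours I'll confirm knockdown and calculate how far mCherry falls below each enzyme's own control. The size of the fall is what counts, because hfCas13d also dims it with some guides.

Before I write "clean" anywhere, I need triplicate RNA-seq against the same controls, at about 25 million reads per sample. If we switch to an endogenous target, I'll sequence directly, since reporter ranking is unproven there.

Provided both silence well enough, I'll put forward the enzyme that keeps more mCherry and let sequencing settle it.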